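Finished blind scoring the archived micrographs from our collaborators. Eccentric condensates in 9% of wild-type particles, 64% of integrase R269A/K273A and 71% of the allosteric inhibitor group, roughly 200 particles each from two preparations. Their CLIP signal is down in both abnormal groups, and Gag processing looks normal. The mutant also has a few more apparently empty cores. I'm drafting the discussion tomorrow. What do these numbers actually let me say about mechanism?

You can say that two different perturbations of integrase both reduce RNA crosslinking and raise eccentric condensates seven- to eightfold, without a detectable Gag processing defect. That fits a role for integrase-RNA binding in keeping the genome inside the capsid, but doesn't establish that lost binding causes the mislocalization.

I'd build the discussion around four points:

1. The mutant alters known RNA-contacting residues, but it impairs binding to the host protein INI1/SMARCB1 about equally. It shows that this shared surface matters, leaving open which partner drives maturation. CLIP could also fall because integrase is mislocalized or less abundant. Ask whether the signal was normalized to recovered integrase and whether RNA packaging was equal.

2. Similar morphology needn't mean an identical mechanism. Allosteric inhibitors drive aberrant multimerization, whereas R269A/K273A is thought to impair binding directly. Your data fit convergence on one step, but don't test that distinction.

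3. Both differences from wild type are convincing, but don't rank 64% against 71%. That gap is within counting error, and your biological replication is two preparations, so show each separately.

4. The empty cores merit only a descriptive sentence, since a condensate can lie outside the section or have poor contrast. Establishing a real excess would take more particles and ideally tomography.

You could write: "Both the R269A/K273A substitution and allosteric inhibition reduced integrase-RNA crosslinking and increased the frequency of eccentric condensates without detectably altering Gag processing. These findings are consistent with a model in which integrase-RNA interactions promote retention of the viral ribonucleoprotein within the capsid during maturation. Because R269A/K273A also impairs INI1 binding, its phenotype cannot be assigned to loss of RNA binding alone."

Mention the blind scoring, and confirm that the archived groups were prepared and imaged comparably. You don't need more experiments to make that claim. Attributing the defect specifically to RNA would take independent evidence or a mutant that loses RNA binding while keeping INI1 binding, which may be hard to find.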